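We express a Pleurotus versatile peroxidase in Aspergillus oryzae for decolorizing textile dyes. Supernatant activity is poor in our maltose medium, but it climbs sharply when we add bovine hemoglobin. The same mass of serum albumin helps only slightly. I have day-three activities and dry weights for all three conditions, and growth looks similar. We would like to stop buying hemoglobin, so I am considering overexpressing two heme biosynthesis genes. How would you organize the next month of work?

Test heme-free proteins before building strains. Hemoglobin supplies protein as well as heme, and albumin can badly underestimate the protein's contribution. For manganese peroxidase in Aspergillus niger, soy or skim milk can reproduce hemoglobin's boost, even without the protease regulator prtT, while hemin may do nothing. Results vary between laboratories, so check this in your organism.

1. Autoclave 50 g/L stocks of soy protein and skim milk for 15 minutes. Filter-sterilize the hemoglobin, since autoclaving it can cost over half the titre. Prepare hemin fresh, as a poor stock could hide a benefit.
2. Set up replicate flasks with no supplement, hemin alone, 5 g/L soy, 7.5 g/L milk, and soy plus hemin. Add lower and higher doses, with hemoglobin at matching protein levels. Include 5 g/L casamino acids everywhere to help separate protein effects from amino acid nutrition.
3. Sample daily for four days, because unsupplemented activity may peak early while supplemented activity keeps rising.
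4. Subtract medium blanks and calculate (supplemented − unsupplemented)/(hemoglobin − unsupplemented) at matched times and protein doses. If soy or milk scores near or above one, added heme is unnecessary. Prioritize the heme genes only if hemin helps, alone or on top of protein.
5. Tune the winning medium, starting near 25 °C, initial pH 4.5 and 200 rpm. These are A. niger settings, so your optimum may differ.
6. If protein works, direct your engineering at proteolysis and secretion. In A. niger, disrupting prtT matters far more than disrupting the putative secretion regulator vsm1. Keep supplementing any deletion strain.
7. Follow enzyme survival in cell-free spent medium with and without protein or protease inhibitors. Added protein may divert proteases, but that is unproven.

Soy and milk complicate purification, and neither is an option if your medium must be chemically defined.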